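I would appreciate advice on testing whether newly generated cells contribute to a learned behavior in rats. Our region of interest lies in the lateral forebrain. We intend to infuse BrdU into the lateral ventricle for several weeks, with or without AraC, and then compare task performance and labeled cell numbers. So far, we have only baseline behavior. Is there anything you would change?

Your region lies away from the ventricles, whereas both infused drugs act mainly beside them. You may therefore neither label nor suppress its new cells. Evidence on their reach is thin, so test it first.

Give both groups systemic BrdU and infuse only AraC or vehicle. Compare counts in your target and in a periventricular positive control. Proceed if AraC lowers both. If it lowers only the control, validate local delivery or switch targets. Until target counts fall, unchanged performance cannot tell you whether those cells matter.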